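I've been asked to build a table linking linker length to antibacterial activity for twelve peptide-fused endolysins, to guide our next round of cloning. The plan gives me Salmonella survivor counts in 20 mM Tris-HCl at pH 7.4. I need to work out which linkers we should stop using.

I could blame a linker for a buffer effect. One fusion is known to spare one strain in this buffer yet kill it in HEPES or at pH 8.0. Ours might behave similarly.

Before labeling anything inactive, I'll compare 20 mM Tris and HEPES, each at pH 7.4 and 8.0, with equal enzyme doses at 37°C. I'll count at 0, 3, 6 and 12 hours against matched enzyme-free controls, ignoring conditions where those die. Any linker whose construct kills reproducibly in any condition stays on the cloning list.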